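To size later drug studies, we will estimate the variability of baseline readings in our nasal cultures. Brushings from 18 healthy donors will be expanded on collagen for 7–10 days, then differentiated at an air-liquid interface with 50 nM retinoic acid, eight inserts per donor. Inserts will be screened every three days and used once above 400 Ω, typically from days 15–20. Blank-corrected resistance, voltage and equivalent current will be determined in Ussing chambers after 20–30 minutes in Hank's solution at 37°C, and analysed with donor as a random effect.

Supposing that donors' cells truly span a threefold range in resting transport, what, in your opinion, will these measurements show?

I start with what each reading responds to. Equivalent current reflects net active transport, here largely sodium absorption. Resistance depends heavily on junctional tightness, and voltage depends on both.

Could variable leaks imitate or hide donor differences? An edge leak lowers voltage and resistance together, largely preserving their ratio. Offsets would matter if voltages were only a few tenths of a millivolt, but I expect several millivolts from most tight cultures. If donors were identical, their mean currents would cluster within insert and culture-batch noise.

I also wonder whether the 400 Ω threshold erases variation. It trims low resistances and catches cultures at slightly different ages, but it does not select on current, so I doubt it could flatten a threefold range.

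That range across 18 donors implies a between-donor coefficient of variation of roughly 30%. Even if inserts scatter by a similar amount, averaging eight reduces their contribution to roughly 11%.

I therefore expect a clear donor effect, with mean equivalent currents spanning about threefold, voltage following less faithfully, and resistance not necessarily ranking donors alike. The between-donor and within-donor variances should be suitable for planning studies that use the same culture and screening rules.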